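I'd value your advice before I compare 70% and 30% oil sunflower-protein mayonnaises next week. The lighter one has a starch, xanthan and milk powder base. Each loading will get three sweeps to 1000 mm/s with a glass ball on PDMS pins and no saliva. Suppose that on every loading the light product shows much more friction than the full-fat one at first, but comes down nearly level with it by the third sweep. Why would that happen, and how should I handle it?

Most people would blame running-in and delete sweep one, which could nearly erase the difference you want to measure. In these mayonnaises, friction can fall with each sweep, proportionally more at reduced fat. The emulsion may be breaking down, or a removable lubricating film may be building up, and your readings would not tell you which. Either way, successive sweeps are not independent replicates, and pooling dilutes the gap.

Run several fresh loadings, cleaning between them. At each speed, average first sweeps together, then second, then third, and report all three product comparisons.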